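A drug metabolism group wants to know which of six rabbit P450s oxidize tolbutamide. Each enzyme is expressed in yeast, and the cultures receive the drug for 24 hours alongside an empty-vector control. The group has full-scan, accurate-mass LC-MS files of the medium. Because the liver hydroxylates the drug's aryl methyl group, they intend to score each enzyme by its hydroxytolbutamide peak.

A score based on that peak could label a working enzyme inactive, as a mass balance shows.

Hydroxylating an aryl methyl group gives a primary alcohol. The P450 or host dehydrogenases may then produce the aldehyde and the acid. Ignoring other losses:

Alcohol remaining = alcohol ever formed − aldehyde present − acid present.

Yeast reductases can return aldehyde to alcohol, but acid formation is effectively irreversible. Over a day, the last term can therefore grow until no alcohol is detectable.

The search must cover all three products. Starting from [M+H]+ 271.111, add 15.995 for the alcohol (287.106), 13.979 for the aldehyde (285.090) and 29.974 for the acid (301.085). For this drug, either alcohol or acid could dominate. Accept acid that exceeds the empty-vector background and is confirmed by fragmentation or a standard. It supports the initial hydroxylation without revealing what catalyzed the later steps.

If all three are missing, the drug may never have reached the enzyme. Test microsomes at a matched dose before scoring that P450 as inactive.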